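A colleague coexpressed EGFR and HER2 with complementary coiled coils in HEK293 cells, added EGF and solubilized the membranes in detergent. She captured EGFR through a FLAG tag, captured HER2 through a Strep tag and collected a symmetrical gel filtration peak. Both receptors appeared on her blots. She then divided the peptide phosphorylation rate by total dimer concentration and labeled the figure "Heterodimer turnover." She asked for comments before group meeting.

Most people would first look for both bands in one peak, as she did. However, EGF strongly promotes EGFR homodimers, which coelute with the heterodimer and can make up about half the dimers even after this purification. How they persist is unclear, and the evidence for that proportion is thin, so she needs her own measurement.

She should determine the EGFR:HER2 molar ratio, R, in the assayed pool by quantitative mass spectrometry. If only those two dimers are present, the heterodimer fraction is f = 2/(R + 1). After assaying EGFR homodimers under matched conditions, she can calculate k_hetero = [k_obs − (1 − f) × k_homo]/f, assuming independent contributions. At f = 0.5, the answer could range from zero to twice her plotted value.

As a check, she can replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while sparing HER2 binding and cellular phosphorylation. The variant is unvalidated for purified kinetics, so its composition needs measuring too.

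Meanwhile, her label should read "Activity of the preparation; homodimer contribution undetermined."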